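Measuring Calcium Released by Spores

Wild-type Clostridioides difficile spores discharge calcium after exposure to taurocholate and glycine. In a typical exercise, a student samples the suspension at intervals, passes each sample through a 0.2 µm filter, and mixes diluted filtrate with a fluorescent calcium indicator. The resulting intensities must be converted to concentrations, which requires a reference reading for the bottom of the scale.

Prepare this reference conventionally, with excess EGTA. Chelation becomes a problem when spores have yet to germinate, because it removes an apparent low-micromolar requirement along with the co-germinant signal. Germination controls therefore keep their trace calcium. Here, filtration has already removed the spores, leaving nothing to inhibit.

Read Fmin in an aliquot with excess EGTA and Fmax in one with saturating calcium, holding pH and indicator concentration constant. Calculate free calcium in the diluted filtrate as Kd × (F − Fmin)/(Fmax − F), where F is sample fluorescence and Kd is the indicator's dissociation constant.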